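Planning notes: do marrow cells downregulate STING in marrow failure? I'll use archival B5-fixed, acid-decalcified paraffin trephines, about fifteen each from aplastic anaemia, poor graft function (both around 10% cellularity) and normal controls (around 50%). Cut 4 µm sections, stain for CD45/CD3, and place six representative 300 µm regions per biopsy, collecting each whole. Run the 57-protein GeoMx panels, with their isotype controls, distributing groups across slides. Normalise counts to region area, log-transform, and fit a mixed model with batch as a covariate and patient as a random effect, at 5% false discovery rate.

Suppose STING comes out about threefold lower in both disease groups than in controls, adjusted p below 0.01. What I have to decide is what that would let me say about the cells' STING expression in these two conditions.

I need to work out what a count per area represents here. Each region is collected whole, so it is about half haematopoietic tissue in controls and about a tenth in disease, with much of the rest being fat. If every cell kept exactly the same STING, I would expect roughly fivefold less signal from that compartment. Persisting stroma, endothelium and background could readily soften that to threefold. Cell loss alone is therefore large enough to explain the whole result, and neither the isotypes nor the mixed model corrects it.

Could I divide through and claim that STING is actually about 1.7-fold higher per cell? I don't think so, because the cellularity estimates are rough and the surviving population differs. Failed marrow is relatively rich in lymphocytes, plasma cells and stroma, whose STING levels need not match those of the myeloid and erythroid cells lost. B5 and acid treatment may also weaken staining, which matters most where sparse regions approach isotype background.

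I could say only that there is less STING signal per unit marrow area in both conditions, as expected from hypocellularity. I could not say that the cells downregulate it. I would renormalise to nuclear counts or suitable housekeeping proteins such as histone H3 and S6, confirm that STING exceeds background, and check whether most of the panel falls in parallel. I expect much or all of the deficit to disappear. To establish regulation, I would compare matched cell types, using CD3-positive segments or single-cell STING staining with lineage markers.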